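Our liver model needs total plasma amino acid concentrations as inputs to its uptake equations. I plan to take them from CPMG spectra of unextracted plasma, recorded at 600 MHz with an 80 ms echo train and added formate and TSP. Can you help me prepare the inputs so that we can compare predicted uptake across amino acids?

Multiply each resolved peak's formate-referenced concentration by (0.567 × excess width + 0.9984) before modelling. Plasma protein broadens and weakens peaks unevenly, hiding as much as half of lysine, so raw inputs would skew your uptake comparison.

Excess width is the peak's full width at half maximum in Hz, minus its width in a matched, well-shimmed, protein-free standard, minus the shim difference (sample formate width less standard formate width).

Get missing or heavily overlapped amino acids from another assay. For the others, enter values corrected sample by sample, allowing about 10% uncertainty.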